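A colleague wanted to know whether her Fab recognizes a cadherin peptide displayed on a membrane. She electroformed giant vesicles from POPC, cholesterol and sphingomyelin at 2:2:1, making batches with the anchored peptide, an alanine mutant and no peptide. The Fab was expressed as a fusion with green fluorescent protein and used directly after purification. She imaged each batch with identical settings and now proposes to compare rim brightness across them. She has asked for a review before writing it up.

Her comparison is appropriate. Vesicles of this composition can mislead when a protein carries a membrane-seeking group, such as a chemically attached aromatic compound. Cholesterol probably exposes hydrophobic sites for that group, so the conjugate can bind without an epitope even when it leaves antigen-negative cells unstained. In that situation, roughly 3 mol% PEG2000-lipid is added to stand in for the cell's carbohydrate coat.

This Fab went straight from purification to the assay, with no conjugation. Its label is a soluble protein whose chromophore is buried inside the fold. There is no added hydrophobic group to draw it into the bilayer, so she has no reason to reformulate the vesicles.

She should go ahead and divide equatorial rim intensity by background intensity for at least 20 vesicles per batch, taking a ratio of 1 as no detectable binding. Her mutant and peptide-free batches are the usual specificity controls. If only the intact peptide raises the ratio, she can report that the Fab recognizes it on the membrane.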